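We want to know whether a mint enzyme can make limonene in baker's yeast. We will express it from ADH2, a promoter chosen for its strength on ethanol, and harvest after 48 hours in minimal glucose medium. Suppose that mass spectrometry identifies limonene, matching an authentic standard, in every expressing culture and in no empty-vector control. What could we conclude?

The promoter was chosen under one feeding history and will work under another. Since cells retain the effects of earlier conditions, performance may not transfer. Indeed, ADH2 can be about thirty times weaker after glucose runs out in minimal medium than on ethanol alone, which makes SSA1 a better first choice for a high two-day yield.

To mislead us, however, that shortfall needs a conclusion that rests on quantity or on finding nothing. Ours rests on the presence of an identified compound. Weak expression could hide limonene, but it could not create limonene specifically in cultures carrying the gene.

We could therefore conclude that the enzyme makes limonene in yeast. ADH2 may well be underperforming without altering that answer. Keep the construct, harvest at 48 hours as planned, and report the activity.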